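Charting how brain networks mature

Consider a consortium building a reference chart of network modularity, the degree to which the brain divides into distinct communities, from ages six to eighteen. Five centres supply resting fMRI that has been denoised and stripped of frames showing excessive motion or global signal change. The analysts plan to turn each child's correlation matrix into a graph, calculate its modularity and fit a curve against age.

A growth curve inherits any bias in the matrices beneath it. Younger children usually lose more frames, so an effect of data loss can masquerade as maturation. Showing that connectivity is unrelated to mean displacement offers incomplete reassurance, because a child's surviving frames may be quiet even when few survive.

Before constructing graphs, examine three quality measures: mean displacement in retained frames, number of frames scrubbed and proportion retained. At each centre, correlate each measure with every connection across children. Generate a reference distribution by permuting the measure, and find the area shared by the two densities. By convention, all three overlaps should exceed 95%.

When any does not, reconsider the denoising, exclude unusable scans and extreme outliers, and assess all three again. A few further exclusions, beginning with the lowest retained proportion, may suffice. If many are needed, change the denoising, particularly since exclusions may deplete the youngest ages.

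Fix these decisions before fitting the curve and publish the initial and final overlaps. The checks address widespread linear associations, so also plot modularity against retention among children of similar age.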